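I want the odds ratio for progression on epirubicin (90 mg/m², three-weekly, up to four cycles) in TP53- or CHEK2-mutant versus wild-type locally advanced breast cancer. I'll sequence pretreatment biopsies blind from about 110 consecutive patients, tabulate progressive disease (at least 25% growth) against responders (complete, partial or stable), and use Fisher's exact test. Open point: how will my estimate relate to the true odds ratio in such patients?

The estimate could depart systematically from the truth if selection or classification depended on both genotype and outcome. Consecutive enrolment, pretreatment sampling and blind sequencing leave little room for that. Counting stable disease with response is also appropriate, because the question is progression versus no progression. Patients who stop early because their tumours grow simply need to remain counted as progressors.

Misclassification is one possible concern. A biopsy with little tumour can hide a mutation, and measurement error can move a patient across the 25% boundary. Errors unrelated to the other variable generally pull the odds ratio towards one. However, a few missed mutants would barely alter the much larger wild-type group, and locally advanced tumours usually provide ample tissue and measurable disease. Substantial dilution would require frequent errors, which nothing here suggests.

The larger consideration is the number of progressors. As a rough illustration, suppose 25 patients carry a mutation, 85 do not, and five progress in each group. The odds ratio is (5/20)/(5/80), or 4. The standard error of its logarithm is the square root of 1/5 + 1/20 + 1/5 + 1/80, about 0.68, giving an approximate 95% interval of 1.1 to 15. Such small counts can bias the estimate somewhat, but much less than they scatter it. Fisher's test remains valid, although conservative.

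The estimate should therefore be centred approximately on the true odds ratio for such patients, with no major built-in distortion, but it could easily land twofold above or below it by chance. It should be reported with an exact confidence interval, which may extend roughly fourfold in either direction. It describes the association between mutation status and progression on this regimen, so a nonsignificant result would not exclude a sizeable effect.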